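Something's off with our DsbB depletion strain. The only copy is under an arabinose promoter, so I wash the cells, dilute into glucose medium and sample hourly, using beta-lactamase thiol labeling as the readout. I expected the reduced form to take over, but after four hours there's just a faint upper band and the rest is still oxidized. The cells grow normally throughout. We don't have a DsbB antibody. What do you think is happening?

You probably still have enough DsbB, since very little keeps DsbA oxidized. Normal growth is expected, as DsbB isn't essential aerobically.

Run a dsbB null alongside in the same medium, quenching cultures directly with 10% TCA and including a DTT-reduced, reprecipitated labeling control.

- If the null is mostly reduced, you have carryover or promoter leak. Pregrow with minimal arabinose (try 0.002%), then keep cells exponential in 0.2% glucose for ten generations. If that fails, lower the copy number or weaken the ribosome binding site.
- If the null stays oxidized, suspect cystine in rich medium, which bypasses DsbB. Use minimal medium without cysteine or cystine. Failing that, compare null and parent in completely filled screw-cap tubes and shaken flasks. Aeration lets some substrates oxidize without DsbA, though that may not apply to beta-lactamase.
- If the reduced control barely shifts, replace the labeling reagent.

A C-terminal FLAG tag would let you follow depletion directly.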